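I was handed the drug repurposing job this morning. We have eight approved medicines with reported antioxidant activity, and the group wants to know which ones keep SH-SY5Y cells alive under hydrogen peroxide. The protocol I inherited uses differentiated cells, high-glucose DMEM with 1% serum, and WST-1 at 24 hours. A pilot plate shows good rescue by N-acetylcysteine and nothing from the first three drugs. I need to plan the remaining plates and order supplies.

The only thing vouching for that pilot is N-acetylcysteine, which protects in both DMEM and Neurobasal. Carnosic acid can look inert in low-serum DMEM yet protect strongly in Neurobasal, with no pretreatment. My control would look fine even if I were missing a drug like that, so all eight stay on the list.

I will differentiate with 10 µM retinoic acid for six days. A day ahead of treatment, half the plates go into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. The others get our usual DMEM. If the budget covers just one arm, I will choose Neurobasal.

I cannot simply carry the peroxide dose across. At 500 µM, I should expect to lose roughly a third of viability in DMEM and two thirds in Neurobasal. I will titrate separately and include equally damaging doses, since heavier injury leaves more room for rescue. Toxicity can shift too, so each drug gets tested alone in both media, and again if we use undifferentiated cells.

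Drugs and peroxide will go on together for 24 hours, in small concentration steps so that I do not skip a narrow window. My controls will be 1 mM N-acetylcysteine and 5 µM carnosic acid, which I need to order.

I will read LDH as well as WST-1, checking interference without cells. Using each medium's own controls, percent protection is 100 × (drug with peroxide − peroxide alone) / (vehicle − peroxide alone). I need confidence intervals and a drug-by-medium interaction test, because significance in just one arm does not establish a difference.

Should carnosic acid fail in Neurobasal, I will check the stock and injury level before believing other negatives. The evidence is thin, resting on one compound, and the cause is unknown. Nor is Neurobasal proven to predict animal results better. For now, my pilot entry reads "no protection detected in this medium at this injury level."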